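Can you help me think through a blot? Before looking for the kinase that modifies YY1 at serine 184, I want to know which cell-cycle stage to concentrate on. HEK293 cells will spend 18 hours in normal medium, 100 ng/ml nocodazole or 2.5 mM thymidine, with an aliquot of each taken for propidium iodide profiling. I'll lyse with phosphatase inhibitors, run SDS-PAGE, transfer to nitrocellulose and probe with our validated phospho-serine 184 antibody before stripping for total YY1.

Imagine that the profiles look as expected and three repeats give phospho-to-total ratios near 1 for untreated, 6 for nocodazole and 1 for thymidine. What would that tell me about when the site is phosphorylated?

Your comparison sets a mostly interphase population against cells held in prometaphase by nocodazole and cells held at G1/S or in early S by thymidine. The main question is whether prolonged arrest or microtubule loss could create phosphorylation that normal mitosis lacks. To mislead you, it would have to supply most of the sixfold rise. Arrest can exaggerate a mitotic mark by keeping mitotic kinases active, but that still points to the right stage. Thymidine is also stressful and produces no rise, which argues against a general arrest response. A nocodazole-specific effect remains possible, but ordinary mitotic phosphorylation is much likelier.

You might also wonder why untreated cells do not exceed thymidine-treated cells, given that some are dividing. As a rough estimate, if 4% are mitotic against 80% in nocodazole, they would contribute only about 0.3 to the ratio. That is easily compatible with two blot values near 1.

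The result would tell you that serine 184 phosphorylation is enriched at G2/M, most likely in mitosis, with no enrichment at G1/S, so concentrate on kinases active in late G2 and early mitosis. Propidium iodide cannot separate G2 from M, and an arrest does not show exactly when the mark appears. A double-thymidine release blotted alongside phospho-histone H3 would refine that timing in cells with intact spindles, but you have enough to choose where to start.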